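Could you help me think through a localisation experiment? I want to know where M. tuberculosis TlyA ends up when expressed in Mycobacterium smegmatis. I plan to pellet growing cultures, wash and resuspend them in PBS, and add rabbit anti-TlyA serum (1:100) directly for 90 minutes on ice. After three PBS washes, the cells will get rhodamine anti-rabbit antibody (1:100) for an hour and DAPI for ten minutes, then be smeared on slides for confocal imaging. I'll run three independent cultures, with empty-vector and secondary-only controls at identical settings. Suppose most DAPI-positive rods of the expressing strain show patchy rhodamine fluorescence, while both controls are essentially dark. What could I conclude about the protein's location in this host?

The interpretation depends on what the antibodies can reach. Your cells are alive, unfixed and unpermeabilised during both antibody incubations, and they are only smeared once labelling is complete.

Could the washing and staining let antibody in, so that internal TlyA looks like surface protein? An IgG of about 150 kDa would have to cross the mycomembrane, the arabinogalactan and peptidoglycan wall, and the plasma membrane to reach the cytoplasm. This envelope restricts even many small drugs, and staining inside mycobacteria normally requires deliberate treatment with lysozyme and detergent or solvent. Pelleting, PBS washes and a few hours of staining do nothing comparable. An occasional dead or broken cell might label internally, but that could not account for most of the rods in three growing cultures. DAPI staining is no sign of such damage, since the dye is hundreds of times smaller than an antibody and can enter intact cells.

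Your controls then establish what is being detected. The dark secondary-only sample excludes autofluorescence and sticking of the rhodamine conjugate. The dark empty-vector sample shows that the serum does not appreciably label the host's own surface at these settings, which ties the signal to TlyA expression.

Because the method sees only accessible protein, it leaves open how much TlyA remains inside and by what route the rest gets out. The patches show where accessible epitopes lie under your staining conditions.

You could conclude that at least part of the expressed TlyA is exposed on the surface of M. smegmatis, with patchy labelling on most cells.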